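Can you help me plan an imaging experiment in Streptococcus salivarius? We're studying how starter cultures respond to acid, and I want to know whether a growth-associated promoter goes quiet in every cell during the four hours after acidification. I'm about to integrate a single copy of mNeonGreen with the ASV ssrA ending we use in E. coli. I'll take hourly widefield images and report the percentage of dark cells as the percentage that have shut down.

A hasty count could report nearly complete shutdown in cells that were never visibly fluorescent. In the related S. pyogenes, ASV leaves single-copy mNeonGreen almost invisible even during growth. LDD, often assumed to be stable, keeps those cells visible and clears about half the signal within three hours of a translation block. The evidence is limited to one strain and reporter setup, so test the tags in your species.

Build LDD and ASV versions of its own full ssrA tag, with untagged and promoterless controls at the same site. Before anything else, image growing cells in low-autofluorescence medium and discard variants that barely exceed the promoterless control. Don't substitute a calculation from half-lives, which can badly overestimate brightness.

Next, block translation with an antibiotic your strain is susceptible to, alongside a solvent control. Calculate k = −ln(F(t)/F(0))/t from background-subtracted fluorescence, with half-life = ln(2)/k. Choose the mildest visible tag that fades enough within four hours.

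Finally, replace the dark-cell count, since silent LDD cells may merely dim. Compare intensity distributions with and without a translation block after acidification, keeping pH matched because acid can itself reduce fluorescence.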